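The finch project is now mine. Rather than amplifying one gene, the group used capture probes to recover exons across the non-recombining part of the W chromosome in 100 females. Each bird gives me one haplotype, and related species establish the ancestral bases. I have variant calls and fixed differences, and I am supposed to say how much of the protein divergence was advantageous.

These exons are scattered, but they travel together, so I must treat them as one linked sequence. My estimator is a = kA − kS × PA/(PS + 1), with k for fixed differences, P for polymorphisms, A for non-synonymous and S for synonymous.

The choice that matters most is the window for P. Using 15–75% feels cautious, but a sweep anywhere on W can haul weakly deleterious alleles to fixation. Nearly fixed variants reflect that weakened constraint. Without them, I risk calling hitchhikers adaptive.

First, I'll tabulate pA(i) and pS(i), the numbers of derived variants in exactly i birds. Low means 1–14 birds, medium 15–75 and high 76–99.

Next, each class gets R = ΣpA/(ΣpS + 1), plus WA and WS, the averages of i × pA(i) and i × pS(i). Zero counts belong in those averages.

From these I'll form D1 = R(low) − R(medium), D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all polymorphisms). I'll bootstrap complete haplotypes, taking percentile intervals for D1 and bias-corrected accelerated intervals for the others.

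Then I can choose. A convincingly positive D1 shows only susceptibility to hitchhiking, so I also want a positive medium-window estimate as support for sweeps. Given both, I'll use 15–99 birds, although the advantage is less certain if D1 and D3 are both large.

If D1 is about zero, with D2 negative and D3 positive, beneficial haplotypes are competing and lingering near fixation. Counting them would hide adaptation, so I'll stop at 75.

If D2 is strongly negative and D3 is zero or less, background selection dominates whatever D1 says. Both windows could fall far short. I'd consider asymptotic McDonald–Kreitman extrapolation, which handles deleterious polymorphisms but not beneficial ones.

Finally, I'll write up both estimates and their counts. The guidance comes from simulations of short, fully linked sequences at constant population size, so it gives me directions of bias without correction factors. A bottleneck might imitate clonal interference, and I'll ask whether autosomal data suggest one.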